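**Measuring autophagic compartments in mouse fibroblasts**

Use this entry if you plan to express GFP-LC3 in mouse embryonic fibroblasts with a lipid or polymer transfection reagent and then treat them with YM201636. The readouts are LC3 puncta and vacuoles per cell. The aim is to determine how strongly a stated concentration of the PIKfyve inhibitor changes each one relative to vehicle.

The usual approach is to add the inhibitor to the dish and accept vacuoles as evidence of correct dosing, but this can conceal a large loss of drug. YM201636 has been seen informally to precipitate with ease in the presence of various transfection reagents. The remainder may still produce vacuoles, given that HeLa cells react mildly to only 100 nM over four hours.

The washing procedure below works in transfected HeLa cells. Adopt it as the starting protocol for fibroblasts and keep the delivery checks, because drug sensitivity can vary between lines.

1. **Plate one untransfected and two mock-transfected control wells.** These let you assess delivery separately from any effect of GFP-LC3 expression.
2. **Dilute the inhibitor in unused complete medium.** Never use medium taken from a transfected dish. Residual reagent is the suspected cause of the precipitation, though that is not confirmed.
3. **Discard the culture medium and wash at least three times with complete medium.** This is the central step, intended to clear the transfection mix before the drug arrives. Apply it whichever product you use, since the range of affected reagents remains unsettled. Wash controls equally so that handling cannot explain a difference.
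4. **Add the treatments.** Give the experimental wells, the untransfected well and one mock well the same drug preparation, so that their responses are comparable. Give vehicle to the remaining mock well and the GFP-LC3 baseline wells.
5. **Inspect for precipitate before interpreting any response.** Refer to the mock vehicle well, because reagent particles can be mistaken for drug. Precipitate over untransfected cells implicates the stock, dilution or dose, none of which washing repairs.
6. **Compare early vacuole counts in the two dosed controls.** Once the response saturates, different dissolved doses can give similar counts.

If either check fails, resolve the dosing problem and repeat the treatment. When both pass, score the LC3 puncta and vacuoles.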